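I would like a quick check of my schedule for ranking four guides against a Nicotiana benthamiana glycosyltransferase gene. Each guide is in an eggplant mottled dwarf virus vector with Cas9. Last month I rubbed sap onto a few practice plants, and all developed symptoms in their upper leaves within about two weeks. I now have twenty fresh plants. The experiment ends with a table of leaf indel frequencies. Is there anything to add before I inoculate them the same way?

Go ahead with direct inoculation. A graft earns its extra time when the target resists rubbing, as tobacco does, in which case the tobacco goes underneath an N. benthamiana scion that is inoculated after healing. Your target already becomes systemically infected from sap, so there is no barrier to bypass. Rub five plants per guide under insect-proof containment, rinse, and collect young, symptomatic leaves of matching age. Sequence the target amplicons and rank the guides by indel reads divided by total reads. Since you are regenerating nothing, you need no allowance for losses in culture.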